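Electron microscopy of antibody complexes is meant to show where an antibody grips its target. Sometimes fragments appear only on single subunits of a viral surface protein, leaving complete assemblies bare. Every assembly contains the site, but neighbouring subunits probably cover it. More open assemblies can be seen with fragments attached.

Failure to bind, then, can reflect access as easily as abundance.

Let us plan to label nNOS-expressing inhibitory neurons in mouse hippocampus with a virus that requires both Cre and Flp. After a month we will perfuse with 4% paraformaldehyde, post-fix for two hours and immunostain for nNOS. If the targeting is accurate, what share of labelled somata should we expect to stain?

You may want to say nearly all, but we too are asking an antibody to find a site that may be enclosed. Crosslinks probably do here what the adjacent subunits do there. The size of the loss has to be learned by experience, and the evidence is limited, but routine 4% fixation can give nearer a third. If ours did the same, we would wrongly call the virus leaky.

To leave more sites open, fix briefly in 1% paraformaldehyde, which can bring the share to around three quarters. Our short post-fix is no guarantee, so drop the 4% perfusion too, and pilot immersion for one, two and four hours at 4°C. Pyramidal cells will now show nNOS as well, so they cannot define background. And don't assume that the remaining quarter is off target, because some neurons stain only in their processes.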